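**Planning receptor activation experiments**

A total can hold steady while its components change in opposite directions. Worm tracking offers an example. Body curvature comes partly from the travelling wave of crawling and partly from steering. When a stimulus favours one at the other's expense, summed curvature barely moves, and the response emerges only when each is measured separately.

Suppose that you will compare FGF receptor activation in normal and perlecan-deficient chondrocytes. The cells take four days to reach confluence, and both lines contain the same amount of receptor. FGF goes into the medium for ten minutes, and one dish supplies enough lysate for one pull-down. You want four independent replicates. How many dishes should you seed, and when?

The count depends on what the lysate combines. Like summed curvature, overall phosphorylation reflects two quantities: how much receptor is exposed, and how strongly that portion is activated. If they diverge, a vehicle-and-ligand design could falsely show no effect. Matrix protein loss can alter surface MuSK in myotubes at constant total, but any shift in chondrocytes must be measured. Worm videos can be decomposed afterwards, whereas this requires additional living cells.

1. Seed three dishes per genotype together on each of four occasions, making 24, plus a no-biotin control each time.
2. Use two for vehicle and FGF, and calculate vehicle-subtracted phospho/total.
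3. That same day, label the third, unstimulated, with membrane-impermeable biotin. Quench, lyse, capture, and quantify receptor against a stable surface protein.
4. Normalise both measures to the normal line, and divide the first by the second within each replicate.
5. Report surface abundance with both overall and per-surface phosphorylation.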